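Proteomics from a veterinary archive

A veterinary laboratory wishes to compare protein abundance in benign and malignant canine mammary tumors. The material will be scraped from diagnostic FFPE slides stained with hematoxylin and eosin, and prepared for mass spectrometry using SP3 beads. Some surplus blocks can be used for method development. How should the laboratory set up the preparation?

Begin by settling when to reduce and alkylate. Doing so in the lysate is customary, but in H&E-stained FFPE human brain it sacrifices up to 80% of the peptide. There, washing the proteins on the beads beforehand restores recovery. Whether canine tumors behave alike needs a pilot.

Prepare lysates from matched stained and unstained surplus sections, and halve each. Reduce and alkylate one half before SP3. Bind and wash the other half first, then treat it in digestion buffer. For both, start with 45 minutes in 10 mM DTT at 50 °C and 45 minutes in 20 mM iodoacetamide at 22 °C, protected from light. Digest with trypsin and compare peptide yield per amount of tissue. Identification counts cannot substitute, because equal peptide injections mask poor recovery.

A stained deficit under both orders suggests another kind of loss or dye interference in the assay, which a peptide standard spiked into each digest can reveal. With no deficit, the customary order costs no yield. With a deficit confined to the customary order, process the archive by washing first.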